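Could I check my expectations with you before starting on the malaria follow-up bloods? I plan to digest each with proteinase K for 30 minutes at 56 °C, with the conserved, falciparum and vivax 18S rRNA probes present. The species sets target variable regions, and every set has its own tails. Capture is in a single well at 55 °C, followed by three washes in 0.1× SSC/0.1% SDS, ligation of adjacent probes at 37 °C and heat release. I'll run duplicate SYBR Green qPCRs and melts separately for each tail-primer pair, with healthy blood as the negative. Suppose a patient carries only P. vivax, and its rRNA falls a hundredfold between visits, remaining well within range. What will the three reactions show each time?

Let's draw what ends up in the well. Lysis and proteinase K release the vivax 18S rRNA, and the conserved and vivax probes bind their sites on it. Capture retains that RNA with its probes, while the washes remove blood inhibitors, protease and free probes. Only adjacent probes that become ligated carry both primer sites.

Could the falciparum probes come along too? The two RNAs are related, but we have aimed the species sets at variable regions. For a false product, both falciparum probes must bind mismatched sequence at 55 °C, survive three low-salt washes and meet at a junction paired well enough for the ligase. Ligation at 37 °C can tolerate an isolated mismatch, but passing all those steps across a divergent region is unlikely. A few probes stuck to the plastic would lack a template to align them.

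Could the falciparum primers then amplify the other ligated products? We release everything together, so those products are present, but each set has its own tails and each primer pair has its own reaction. There is no matching site to amplify from. We might see late primer dimers, which we would recognise from the melts and the healthy blood.

So at both visits we expect the conserved and vivax reactions to be positive, each with its own unchanged melt peak, and the falciparum reaction to show no specific product, like the negative. With probes in excess and the target within range, ligated product tracks rRNA. A hundredfold fall therefore delays both positive reactions by about 6.6 cycles at perfect efficiency, or roughly seven in practice. Their absolute Cq values may differ because the probe sets differ in yield, but they should move together.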